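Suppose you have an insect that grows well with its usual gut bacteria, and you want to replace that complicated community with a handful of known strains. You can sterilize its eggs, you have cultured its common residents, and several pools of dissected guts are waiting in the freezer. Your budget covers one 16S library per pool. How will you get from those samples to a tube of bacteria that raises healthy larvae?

A bacterial cell has no fixed number of ribosomes. The number depends on what it is and how fast it is growing. So although sequencing RNA sounds like a neat way to ignore the dead, it can magnify one taxon, shrink the rest, or crown a different winner. Pipette cells in those proportions and you build the distortion into your inoculum. Strains that support the insect at one ratio can, at another, give worse survival than no bacteria.

Spend your budget on DNA. Average each chosen member's abundance across pools and divide by the sum for all chosen members. If that lifts the leader far beyond its observed range, include more members. Grow them apart, equalize viable densities in plain buffer, and mix by share, dosing according to plate counts of the natural food.

Now, DNA has its own copy-number and dead-cell biases, and laboratories disagree about how generally this advice holds. Check survival and weight in replicate dishes against both germ-free and naturally colonized insects. If yours struggle, cut back the dominant strain first.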